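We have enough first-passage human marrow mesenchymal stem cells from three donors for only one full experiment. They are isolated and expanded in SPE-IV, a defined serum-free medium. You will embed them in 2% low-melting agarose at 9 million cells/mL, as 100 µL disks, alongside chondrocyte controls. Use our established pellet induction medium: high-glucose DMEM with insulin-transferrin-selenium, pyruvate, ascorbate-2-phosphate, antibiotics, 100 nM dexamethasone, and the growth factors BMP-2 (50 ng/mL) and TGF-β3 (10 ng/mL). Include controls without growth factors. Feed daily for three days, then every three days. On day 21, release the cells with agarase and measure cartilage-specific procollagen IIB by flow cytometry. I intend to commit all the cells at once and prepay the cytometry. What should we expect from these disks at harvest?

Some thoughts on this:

BMP-2 with TGF-β3 is a strong chondrogenic stimulus for early-passage marrow cells, so I have little concern about the growth factors. Nutrient supply also looks adequate. Each disk holds 900,000 cells, and a small solute crosses a millimetre or two of dilute agarose in about an hour, with far less crowding than in a pellet.

The larger change is what the cells can hold on to. In a pellet they immediately contact their neighbours and share matrix, both of which supply survival signals. At 9 million per mL, each cell has about 110,000 cubic micrometres, placing centres roughly 50 µm apart, or about three cell diameters. Agarose offers no integrin attachment sites, and neither expansion nor induction supplies serum. These anchorage-dependent cells could therefore die before building their own matrix. Dexamethasone might add to that stress, and tolerating 100 nM in pellets does not establish that isolated cells will.

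Your controls would not warn you in time. Chondrocytes naturally live rounded and alone, so they could thrive while the stem cells fail. The disks without growth factors share the same gel and base medium, so both stem cell groups could decline together. Agarase release adds a smaller uncertainty because it leaves collagen intact, but that can be handled at harvest, whereas early death cannot be undone. A high procollagen IIB percentage among a few survivors would also overstate your success.

The main risk at day 21 is therefore disks with too few living stem cells for meaningful cytometry, beside healthy chondrocyte controls. Marrow cells can differentiate in agarose, so failure is far from certain, but it is plausible enough that I would not commit everything or prepay. Freeze most of the cells and first run a few miniature disks at the same density, with and without dexamethasone, using live/dead staining on days 1, 7 and 21. Commit the remainder once you have a condition that keeps them alive.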